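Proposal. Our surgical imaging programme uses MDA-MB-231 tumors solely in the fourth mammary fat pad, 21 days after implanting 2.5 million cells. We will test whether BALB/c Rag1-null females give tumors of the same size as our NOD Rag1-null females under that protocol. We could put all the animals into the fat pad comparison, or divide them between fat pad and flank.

Review. Judging two hosts at one location is often risky, because the surrounding tissue can hide differences that emerge elsewhere. These strains may well match in the fat pad and diverge under the skin. That misleads, however, only when the match is carried to another site or turned into a general claim about background.

Your programme uses exactly the site, dose and day being tested. Even a large flank difference could not change which mice meet your needs.

Choose the first option. Match ages and cell preparation, set an acceptable size difference beforehand, and adopt BALB/c for this fat pad protocol if the confidence interval for the volume ratio lies within it.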